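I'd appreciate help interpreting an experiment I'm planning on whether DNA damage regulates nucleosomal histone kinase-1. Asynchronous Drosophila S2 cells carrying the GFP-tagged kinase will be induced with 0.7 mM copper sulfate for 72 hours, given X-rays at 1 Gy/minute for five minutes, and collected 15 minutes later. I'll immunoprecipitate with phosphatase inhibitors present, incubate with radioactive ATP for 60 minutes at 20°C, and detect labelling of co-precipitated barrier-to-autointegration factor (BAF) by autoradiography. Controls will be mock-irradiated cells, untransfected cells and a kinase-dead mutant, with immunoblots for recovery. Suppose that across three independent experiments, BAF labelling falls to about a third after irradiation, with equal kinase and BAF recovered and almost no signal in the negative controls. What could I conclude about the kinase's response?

I first wonder whether irradiation changes the kinase or just the mix of cells, since a damage checkpoint blocks mitotic entry and mitotic cells might contain more active enzyme. Only 20 minutes pass from the start of irradiation to harvest, against a cycle of roughly a day, so the interphase distribution can hardly move. The mitotic fraction could fall, but it starts at only a few percent. If it were 4% and vanished entirely, those cells would need about fifty times the activity of the others to account for a two-thirds loss. With only partial depletion likely, that is an implausible explanation.

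Next I consider that BAF arrives with the kinase, so its labelling depends on available substrate as well as activity. Equal BAF recovery removes the main worry, which is that irradiation simply separates the two. BAF could instead arrive with more sites already phosphorylated, but it would have to lose about two-thirds of its vacant sites within minutes while remaining equally bound to the enzyme. I can't strictly exclude that, though it is less economical than reduced activity. Adding excess recombinant BAF would distinguish them. The hour-long incubation could also use up the bound substrate, but with equal starting substrate that would tend to shrink an activity difference.

The almost blank kinase-dead and untransfected samples tie the signal to the tagged enzyme, and equal kinase recovery excludes a simple loss of protein.

I would conclude that 5 Gy of X-rays rapidly reduces the BAF-phosphorylating activity of recovered NHK-1, supporting negative regulation by DNA damage through a change that survives immunoprecipitation, such as a modification or a bound partner. I would describe the effect as a roughly threefold fall in labelling, since an endpoint does not give an exact rate. The experiment leaves open which damage-signalling pathway is responsible and whether it acts on NHK-1 directly.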